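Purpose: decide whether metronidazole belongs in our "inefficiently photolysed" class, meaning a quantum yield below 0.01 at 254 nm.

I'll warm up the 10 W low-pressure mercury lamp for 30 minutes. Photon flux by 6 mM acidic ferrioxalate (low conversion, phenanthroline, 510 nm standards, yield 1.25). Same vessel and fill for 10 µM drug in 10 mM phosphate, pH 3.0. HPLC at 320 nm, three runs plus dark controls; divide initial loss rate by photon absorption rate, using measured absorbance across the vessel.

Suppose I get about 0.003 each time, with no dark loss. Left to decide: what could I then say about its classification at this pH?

Your result depends directly on the actinometer, so consider how wrong it would have to be. For a true yield of 0.01 to read as 0.003, you would need to overestimate photon flux about 3.3-fold. At 6 mM, ferrioxalate absorbs essentially all the 254 nm light, and low conversion with mixing prevents depletion. Uncertainty in its yield and its response to the lamp's weaker, longer-wavelength lines might each contribute roughly 10–20%. Together, those could bring your value to about 0.004, still well below the cutoff.

The other concern is that the drug absorbs only a small share of the light, roughly 5% over a centimetre, while the actinometer is opaque. Your measured absorbance across the vessel accounts for this. Remaining path-length or reflection errors should be tens of percent at most, and extra reflected light would make your yield an overestimate.

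With no dark loss, you could classify metronidazole as inefficiently photolysed at 254 nm in this pH 3.0 phosphate buffer. Its disappearance quantum yield of about 0.003 means three molecules lost per thousand photons absorbed, roughly threefold below your threshold.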